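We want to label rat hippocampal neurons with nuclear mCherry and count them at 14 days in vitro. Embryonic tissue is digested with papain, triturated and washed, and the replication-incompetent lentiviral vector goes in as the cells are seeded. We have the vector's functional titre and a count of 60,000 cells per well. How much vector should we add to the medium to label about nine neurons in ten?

Add the vector alone, starting at about 140,000 transducing units per well, and adjust by titration. That amount follows from how cells become labelled.

Suppose successful transduction events occur independently, averaging m per neuron. The chance of receiving none is exp(−m), so the labelled fraction is f = 1 − exp(−m). Rearranging gives m = −ln(1 − f), or about 2.3 for f = 0.9. Multiply by 60,000 cells, then divide by the titre to obtain the volume.

This reasoning assumes that particles can reach the membrane. In established cultures, neurons have built a hyaluronan-rich matrix that appears to obstruct access, and including 10–30 U/mL hyaluronidase for at least two days helps. These cells, however, meet the vector at seeding, freshly dissociated and before that matrix has accumulated. Their age at counting has no bearing on entry, so the enzyme is unnecessary.

Titres measured on cell lines may overstate delivery to neurons. Try one, three and ten times the calculated volume, and choose the lowest that gives the desired fraction of mCherry-positive, NeuN-positive cells.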